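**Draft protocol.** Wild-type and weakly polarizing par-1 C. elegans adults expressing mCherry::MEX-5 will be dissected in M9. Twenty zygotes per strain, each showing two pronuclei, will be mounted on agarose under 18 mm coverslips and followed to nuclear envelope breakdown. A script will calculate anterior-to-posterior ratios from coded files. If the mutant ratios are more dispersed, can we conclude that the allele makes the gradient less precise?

**Comments.** Measurement bias would be the standard criticism, but coded files and a script dispose of it.

Less obviously, the design assumes that equal handling has equal effects. A process that is already faltering may be disturbed by conditions that an intact one withstands, perhaps because a safeguard is missing.

Your two-pronuclei criterion lets in embryos squeezed during polarity establishment, which can make weak par-1 zygotes variable. The evidence is slim, from one allele, but the imprecision you would report could belong partly to the mount. Have the embryos polarize in the uterus instead:

1. Ready the microscope and 2% pad before dissecting, and note when the coverslip touches.
2. Stage immediately, without fluorescence. In both strains, accept only zygotes mounted between the start of maternal pronuclear migration and envelope breakdown.
3. Replace younger or ambiguous embryos by dissecting again, never by waiting.
4. Plot ratios against mounting stage. If the earliest mutants differ in mean or spread, repeat with a later cutoff for both strains.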